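Attach something large to a molecule and you may change what it touches. Tau, a protein studied in dementia, can stop binding cells when a labelling enzyme occupies its N-terminus, probably because a binding patch is screened. The cells then seem to have no receptor for it.

Bacteriologists meet something similar when tracking proteins delivered into host cells. A reporter at one end may prevent delivery while the other end tolerates it, possibly through effects on folding or a signal. In both fields, a single fusion is an unreliable witness.

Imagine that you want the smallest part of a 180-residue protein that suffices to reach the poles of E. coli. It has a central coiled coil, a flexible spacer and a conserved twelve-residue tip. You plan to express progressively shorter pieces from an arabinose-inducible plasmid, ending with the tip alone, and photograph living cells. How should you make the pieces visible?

Any fluorescent protein will dwarf the tip, and may remove interactions or introduce them. The earlier cases suggest comparing fusions, but there the tags took something away, and the thing to vary was position. Here, deleting the coil probably removes pairing, which a slightly sticky tag could restore. You would then declare too small a piece sufficient.

The popular choice, mCherry, apparently does just this, despite its billing as a monomer, and even when tag-only and point-mutant controls are flawless. So vary the tag's tendency to pair. Use superfolder GFP with a monomerizing lysine at position 206, alongside dimerizing versions with alanine at 206 or tyrosine at 149. Hold linker, tagged end and concentration constant, include the free tags, and count about 100 cells in each of three cultures. Say that a piece needs no added dimerizer only if its monomeric fusion forms polar foci.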